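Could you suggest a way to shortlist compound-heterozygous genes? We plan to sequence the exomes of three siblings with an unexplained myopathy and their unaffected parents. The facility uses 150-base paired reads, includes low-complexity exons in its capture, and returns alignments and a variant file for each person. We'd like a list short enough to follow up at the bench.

Think first about what a candidate must show merely to stay on your list. Any compulsory feature that real cases sometimes lack will remove them before anyone looks. Microbiologists meet this when they sort bacteria with a sugar-binding protein and discard species undetected in the starting sample: real binders can be present there below the detection limit.

Your starting sample is the parents. If you demand a paternal call and a maternal call, an allele overlooked in either parent eliminates the gene, and a solvable family looks unsolved. Such misses concentrate in low-complexity sequence.

Begin instead with the children. Across all genes, list those where all three share at least two rare heterozygous coding or splice-region variants. Then label each variant by parent, ranking pairs with one from each highest but keeping those with an unassigned variant. For these, view all five alignments, even if a parent is confidently called homozygous reference. Parental reads resembling the children's support inheritance, thin coverage leaves the question open, and the same signal in unrelated samples suggests an artifact. Finish by Sanger sequencing the survivors throughout the family.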